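Preparation can alter more groups than we intend, creating molecules that we then misidentify. Take the amine bases used to adjust peptide solutions before mass spectrometry. They can carry traces of aldehyde, which attach to a peptide's amino end. The resulting heavier forms invite wrong assignments, while the original reads low.

Or take sequencing libraries meant to capture the beginnings of RNAs. The primer that starts the copying can itself turn up in byproducts, possibly because the enzyme copies it and then switches templates. Blocking its free end suppresses them. In both cases, a mere helper joins the chemistry.

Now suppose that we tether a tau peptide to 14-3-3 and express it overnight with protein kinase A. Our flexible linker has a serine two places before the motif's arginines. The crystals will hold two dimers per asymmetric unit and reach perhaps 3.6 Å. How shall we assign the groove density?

Again a helper is exposed to a reactive step, and may become a misleading product. The kinase supplies the reactivity, as the aldehyde did, and the linker, like the primer, is the overlooked substrate. We might label linker as tau.

On thin evidence, the kinase can phosphorylate such a serine, and 14-3-3 can accept the segment backwards. So start at the conserved C-terminal tryptophan, checking symmetry mates too, and count along the density to the phosphate. Refine both directions, groove by groove. And leave serine and threonine out of your next linker.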